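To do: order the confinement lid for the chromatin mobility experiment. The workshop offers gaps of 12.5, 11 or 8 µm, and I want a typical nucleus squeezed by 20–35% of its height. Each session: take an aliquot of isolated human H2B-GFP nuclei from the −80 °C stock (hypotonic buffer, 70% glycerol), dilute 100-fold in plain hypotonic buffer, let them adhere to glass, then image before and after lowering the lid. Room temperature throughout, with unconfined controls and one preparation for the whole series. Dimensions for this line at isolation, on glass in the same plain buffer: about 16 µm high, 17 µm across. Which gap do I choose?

At a height of 16 µm, the 12.5 µm gap gives 22% compression, the 11 µm gap gives 31%, and the 8 µm gap gives 50%. Two options appear to work. But that height belongs to freshly isolated nuclei, and those under the lid will have been through 70% glycerol, cold storage and abrupt dilution.

Are they still the same size? Dilution leaves only 0.7% glycerol, which passes readily through nuclear pores, so a lasting osmotic effect from the residue is unlikely. The buffer and glass also match the original measurement, removing two obvious reasons for a different shape.

What those facts cannot establish is whether the storage effects reverse. An isolated nucleus takes its size from chromatin swelling against the lamina. Concentrated glycerol can dehydrate and compact it, and storage may alter its contents or how far it spreads on glass. It may recover fully, but a persistent change in height is a real risk.

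How large a change would matter? The 11 µm gap suits heights of about 13.8 to 16.9 µm, the 12.5 µm gap suits 15.6 to 19.2 µm, and the 8 µm gap suits 10 to 12.3 µm. The middle option therefore tolerates about 14% shrinkage. If the nuclei returned to only 12 µm, it would squeeze them by just 8%.

Using one preparation keeps sessions comparable, but they would all share any such shift. The unconfined controls and initial images would reveal it only after the lid had been made. Measuring the stock now needs one aliquot and no lid.

Before ordering, dilute and settle an aliquot exactly as planned, and take the median height of a few dozen nuclei from axially calibrated z-stacks. Order 11 µm if it lies between about 13.8 and 16.9 µm, 12.5 µm if it is 17 to 19 µm, or 8 µm if it is 10 to 12.3 µm. Outside those ranges, ask the workshop for a gap near 72% of the measured height.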